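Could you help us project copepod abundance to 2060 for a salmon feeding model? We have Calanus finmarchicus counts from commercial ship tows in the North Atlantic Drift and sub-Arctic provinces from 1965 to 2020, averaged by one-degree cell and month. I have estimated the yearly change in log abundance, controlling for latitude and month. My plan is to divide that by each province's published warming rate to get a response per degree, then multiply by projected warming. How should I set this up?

Your projection depends most on the denominator. Dividing by provincial warming assumes that the towed waters warmed at that rate. In these two provinces, expect the sampled temperature trend to be flat or negative even while the region warms. Your response per degree could therefore be meaningless or have the wrong sign. Controlling for latitude and month offers no protection against routes sliding east or west across a temperature gradient.

Do the following for each province before projecting.

1. Choose one gridded temperature product. Assemble a set from your sampled one-degree cells and months, weighted as the Calanus data are, and a complete set covering all cells and months. Trim extensive icy or untraveled areas, and limit the forecast accordingly.

2. Estimate temperature = month effect + a × centered latitude + b × year + error for both sets.

3. Compare b and its interval between them. A gap of only 0.01–0.02°C per year is as large as the warming you meant to divide by. Inspect monthly means as a separate matter, because agreement in average temperature says little about agreement in trend.

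4. Where b differs, write each sampled value as a fixed cell-and-month climatology plus an anomaly, and model each part. The climatology slope reflects sampling alone, and the anomaly slope estimates local warming. Plot longitude against year whether or not abundance varies with longitude, and refit using consistently covered cells. These are suggested diagnostics, since the evidence is limited and the cause of such mismatches has not been isolated.

5. If disagreement survives, give the salmon modelers an abundance trend for the sampled locations, and do not convert it to a regional response per degree. Substituting the sampled slope will not rescue the ratio. It may be near zero, and altered routes may have reached different copepod communities.

If the slopes agree, your denominator is reasonable, although the projection still assumes that temperature drove the change and will keep acting in the same way.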